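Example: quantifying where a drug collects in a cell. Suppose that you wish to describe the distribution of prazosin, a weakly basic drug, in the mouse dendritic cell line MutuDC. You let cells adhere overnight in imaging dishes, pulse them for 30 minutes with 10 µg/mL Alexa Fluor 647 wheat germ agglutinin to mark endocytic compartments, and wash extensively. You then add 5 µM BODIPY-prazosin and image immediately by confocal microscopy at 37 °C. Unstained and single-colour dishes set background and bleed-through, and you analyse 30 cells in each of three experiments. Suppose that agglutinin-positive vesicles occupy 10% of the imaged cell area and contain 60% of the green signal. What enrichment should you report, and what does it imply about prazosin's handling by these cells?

Let's put the two fractions side by side. The vesicles hold 60% of the signal in 10% of the area, so their mean intensity is six times the whole-cell average. The remaining 40% is spread over 90% of the area, so the contrast between vesicles and the rest of the cell is 6 divided by 0.44, or 13.5.

Could the BODIPY tag be choosing the destination? It adds bulk and lipophilicity, so it could change uptake rate and membrane binding. To overturn our reading, however, it would have to supply most of the vesicular targeting. The dye is neutral and fairly insensitive to pH, and on its own it favours lipid droplets and membranes. The conjugate retains prazosin's basic aminoquinazoline, which provides a ready mechanism: the neutral form crosses membranes, becomes protonated in an acidic lumen and is retained. With a pKa near 7, a lumen at pH 5 and cytosol at pH 7.2, we would roughly estimate a gradient of up to a few tens of fold. The drug's own chemistry is therefore ample, and the tag is more likely to alter the magnitude than the destination.

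We should also ask how faithfully brightness represents concentration. Small vesicles blur beyond their masks, concentrated BODIPY can self-quench, and a 30-minute agglutinin pulse may miss some lysosomes. These effects mostly reduce the measured contrast, so they would not create the enrichment.

We should report a sixfold enrichment of BODIPY-prazosin fluorescence in agglutinin-positive vesicles relative to the cell average, equivalent to 13.5-fold over the rest of the cell, stating the time after addition. This supports rapid accumulation of prazosin in endolysosomal compartments, most likely by weak-base trapping, although the exact figure belongs to the conjugate. Loss of the enrichment after bafilomycin or ammonium chloride would confirm its dependence on acidity.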